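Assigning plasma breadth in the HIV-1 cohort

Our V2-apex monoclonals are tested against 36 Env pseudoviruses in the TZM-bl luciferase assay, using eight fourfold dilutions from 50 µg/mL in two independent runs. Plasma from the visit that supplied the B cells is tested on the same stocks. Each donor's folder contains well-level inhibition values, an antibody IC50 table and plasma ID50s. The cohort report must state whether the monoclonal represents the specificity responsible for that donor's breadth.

1. Examine the plateaus before using the IC50 table. Some antibodies neutralize only a portion of each virus stock, and extra antibody leaves the remainder infectious. A curve ending at 40% is then listed as resistant, which understates breadth and wrongly points to another specificity. Fit y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, m is the midpoint and h is the slope. Leave the top, T, free.

2. Choose one endpoint for all 36 viruses, so that ranks are comparable. This decision matters most. Use IC20 if several curves settle near or below 50%, and retain IC50 if they approach full inhibition.

3. Calculate IC20 = m × [20/(T − 20)]^(1/h), which marks 20% on the absolute scale. To exclude extrapolations and stray wells, a sensitive call requires T above 20 and dose-dependent inhibition reaching 20% by 50 µg/mL in both runs.

4. Run an irrelevant antibody and weak neutralizers on the full panel at matching concentrations, because support for the 20% line is limited to a single antibody and donor. The former should yield no IC20s, and the latter should not become broad. If noise crosses the line, move it above the control scatter. Never adjust it to improve the plasma match, as that makes the test circular.

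5. Compare sensitive viruses with those having plasma ID50 above 100. Obtain Spearman's coefficient for IC20 against ID50, giving resistant viruses the same weakest rank. Shared specificity predicts substantial overlap and a strongly negative value, because sensitive viruses need less antibody and are neutralized by more dilute plasma.

6. Record maximum inhibition per virus and breadth at IC20, IC50 and IC80, so readers can see how incomplete the activity is. Low IC50 coverage does not overturn a match.

7. Test plasma on epitope mutants that resist the antibody. Reduced titers provide independent confirmation.

8. Limit the conclusion to shared specificity. A clone saturating below 50% cannot supply the plasma ID50 alone, although more potent relatives might. IC20 breadth does not demonstrate protection.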